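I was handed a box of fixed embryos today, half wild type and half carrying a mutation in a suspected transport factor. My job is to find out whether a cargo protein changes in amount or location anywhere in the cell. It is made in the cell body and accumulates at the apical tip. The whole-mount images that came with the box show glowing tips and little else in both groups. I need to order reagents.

My default would be a fluorescent secondary, but it can miss sparse cargo in transit while even poor transport lights up the tips. If wild-type cell bodies are blank, I cannot see mutants lose anything there.

I'll therefore use biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide. I'll adjust development until wild-type cytoplasm stands above background without plateauing, and hold those conditions for both genotypes. Target-deficient and no-primary samples will test specificity. I'll judge tips from a parallel conventional stain and report amplified differences only as stronger or weaker.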